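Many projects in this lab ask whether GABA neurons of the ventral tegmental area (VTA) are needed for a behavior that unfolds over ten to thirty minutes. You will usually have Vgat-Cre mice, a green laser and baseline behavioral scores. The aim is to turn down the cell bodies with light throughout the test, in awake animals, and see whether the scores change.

1. Choose eNpHR3.0. Despite its large currents, eArch3.0 can lose effect here within a minute, inviting false negatives, while eNpHR3.0 can hold for 30 minutes.
2. Inject Cre-dependent AAV5-eNpHR3.0 bilaterally, about 0.5 µL per site. Expression needs at least four weeks.
3. Deliver continuous 532 or 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Illuminate fluorophore-only controls identically, because light heats tissue.
4. Run optrode pilots, because evidence is thin and labs disagree. Give one-second pulses ten seconds apart, accepting units whose decrease exceeds 95% of shuffled differences. This shows only responsiveness.
5. Illuminate for a whole session and calculate 100 × light-on firing / light-off firing in matched behavioral states. Bin by seconds for the first minute, then by minutes, since averages hide fading.
6. Compare bins with 100% using Bonferroni-corrected one-sample tests. Late suppression should resemble early suppression, as drift toward 100% signals escape.
7. Record after light offset if you test behavior then, because chloride loading and rebound remain possible.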